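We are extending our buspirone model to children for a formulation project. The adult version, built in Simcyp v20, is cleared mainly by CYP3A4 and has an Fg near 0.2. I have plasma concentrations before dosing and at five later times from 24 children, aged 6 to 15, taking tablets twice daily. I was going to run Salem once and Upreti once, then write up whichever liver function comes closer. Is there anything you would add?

That write-up could blame the liver for an error made in the intestine. In v20, choosing Salem also loads a gut CYP3A4 curve that starts below adult levels, while choosing Upreti loads no gut ontogeny. With only a fifth of your drug surviving the gut wall, AUC is nearly inversely proportional to activity there. Setting that activity at half its true value would almost double your prediction.

I would do the following, giving most care to steps 2 and 3.

1. Select each liver function in turn and write down the intestinal CYP3A4 parameters that appear.
2. Type the same maturing gut curve into both runs, so that only the liver differs.
3. Repeat the pair with a flat gut curve, and again with Upreti's hepatic parameters copied into the gut. Use identical CYP3A5 ontogeny in all six runs.
4. Export liver and gut abundance, Fg and clearance by age. Extra enzyme in either organ should reduce AUC. If it does not, revisit your entries.
5. For each child, divide predicted by observed AUC, Cmax and trough to get fold errors (FE). As your sampling is sparse, read predicted Cmax at the observed peak time. Report bias as 10^mean(log10 FE) and absolute average fold error as 10^mean(|log10 FE|). For the latter, accept up to 2 and regard up to 1.25 as good.
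6. Regress FE on age, and take the combination with small errors and a slope close to zero. Should the liver ranking flip between gut curves, state that your tablet data cannot determine hepatic maturation.

Using Upreti for both organs is only a candidate. It rests on limited tacrolimus experience, and laboratories disagree, so let your buspirone data judge it. Even a close fit would not establish the biology, because intestinal mRNA and protein evidence point in opposite directions in young children.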